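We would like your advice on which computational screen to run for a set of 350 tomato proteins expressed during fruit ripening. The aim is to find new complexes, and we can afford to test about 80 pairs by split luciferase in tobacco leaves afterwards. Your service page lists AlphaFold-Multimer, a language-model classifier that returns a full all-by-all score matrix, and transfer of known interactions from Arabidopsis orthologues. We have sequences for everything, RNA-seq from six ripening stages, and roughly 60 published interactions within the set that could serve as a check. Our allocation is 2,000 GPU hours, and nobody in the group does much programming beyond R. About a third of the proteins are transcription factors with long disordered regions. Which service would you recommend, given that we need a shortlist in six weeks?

I'd recommend AlphaFold-Multimer on a shortlist drawn up with the classifier and your RNA-seq. There are about 61,000 possible pairs, and at roughly 10 to 30 minutes each, your allocation covers only 4,000 to 12,000. The classifier is cheap enough to score them all, but too unreliable to pick the final 80 alone.

1. In week one, run the classifier and orthologue transfer. See where your 60 published pairs rank, remembering that they may have been in the training data. The score matrix is easy to handle in R. Set its diagonal to NA before ranking, and check any published homodimers separately. Self-pairs interact far more often than other pairs, so a model that favours them can look accurate and fill your shortlist without finding new partners.
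2. Choose about 3,000 pairs of different proteins by classifier score, overlapping expression and compatible localisation. Six stages give noisy correlations, so use expression as a loose filter, and cap the pairs per protein so that hubs don't dominate.
3. In week two, pilot AlphaFold-Multimer on the known pairs of different proteins and about 200 random ones to set a cutoff and measure run time. Compute each protein's alignment once and reuse it.
4. Run the screen in weeks three to five, keeping a quarter of the hours for reruns. Trim long disordered tails from the transcription factors, keeping their dimerisation domains, and try conserved motifs as separate fragments. An ipTM above 0.8 is strong, while 0.6 to 0.8 deserves a look if the predicted aligned error at the interface is low.
5. In week six, choose about 65 new pairs, ten known positives and five negatives. Favour groups of three or more connected proteins, since you want complexes, and reserve some places for transcription factors, which will tend to score poorly even when they do interact.

If the pilot barely separates known from random pairs, rank by classifier score and co-expression instead. Orthologue transfer alone is the better choice if you mainly want a high confirmation rate, but it will find little that is new. Start cloning the proteins that recur among the top pairs early, because constructs are likely to be your slowest step.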